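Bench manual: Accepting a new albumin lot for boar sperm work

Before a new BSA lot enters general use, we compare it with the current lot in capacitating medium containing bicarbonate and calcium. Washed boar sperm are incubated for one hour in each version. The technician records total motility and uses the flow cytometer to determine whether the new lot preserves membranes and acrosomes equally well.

Avoid live staining here. Vigorous sperm can agglutinate and escape counting, lowering apparent viability and raising total acrosome reaction. A lot that suppresses movement could therefore look better.

1. Stain one million sperm in 1 mL of PBS with 1 µL of fixable amine-reactive dye for 30 minutes, away from light. This records membrane status before dispersal alters it.
2. Fix with paraformaldehyde at 2% to preserve the labeled cells. Refrigerate and wash within six hours, because prolonged exposure mimics acrosome reaction.
3. Treat with 1% Triton X-100 for 10 minutes. This unusually high concentration helps separate heads.
4. Wash and resuspend in Accumax, so formerly clumped sperm are counted individually.
5. Label with titrated FITC-PSA for 10 minutes and acquire. Intact acrosomes are bright because the lectin can now enter.
6. Compare lots only when membrane integrity approaches or exceeds motility, since a clear shortfall suggests missing live cells.

This procedure rests on limited stallion evidence. Validate it for boars by applying step 6 to highly motile controls and confirming dispersal microscopically.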